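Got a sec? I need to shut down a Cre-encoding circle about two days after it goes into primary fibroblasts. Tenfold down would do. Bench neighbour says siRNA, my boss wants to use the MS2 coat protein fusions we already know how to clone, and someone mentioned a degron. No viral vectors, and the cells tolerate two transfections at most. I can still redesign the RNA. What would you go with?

I'd go with siRNA. It cuts the circle directly, leaving ends that exonucleases can attack, and tenfold knockdown is realistic in fibroblasts. It also fits your limit, with the circle in the first transfection and the siRNA in the second.

Order three siRNAs against the Cre coding region, avoiding the structured IRES. You don't need to target the junction, and hitting the body removes linear contaminants too. Screen them in an easy cell line, then use the best at 10 nM with RNAiMAX, going up to 25 nM if needed. Knockdown takes roughly 12 to 24 hours, so transfect at about 36 hours if it needs to be well under way by 48. Against a non-targeting control, measure RNA by qPCR across the cut site and Cre by western, one and two days later. If knockdown falls short, pool the best two or add two or three copies of a validated siRNA site after the stop codon.

The catch is that existing Cre protein outlasts its RNA. If you need activity gone within hours, fuse Cre to FKBP12 F36V and add 100 to 500 nM dTAG-13 or dTAGV-1 on day two. That needs no extra transfection, but it leaves the circle intact, so keep the compound on or combine it with siRNA. Check first that the fusion still recombines efficiently.

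MS2 fusions are a reasonable fallback. Use CNOT7 or DCP1A, delivered as capped, tailed mRNA in the second transfection. When tethered, either can cut a circle's protein output roughly tenfold despite its having no tail or cap, whereas the circle-decay factor YTHDF2 is probably too weak. You'd need to add hairpins and deliver enough effector to nearly every cell, and an mRNA-encoded effector may fade before the circle does. Depth and onset are uncertain in primary fibroblasts with delayed delivery, so run a Cre western time course against coat protein alone. The fusions make more sense if you later want shutdown controlled by a genetically encoded signal.

Whichever you use, don't judge shutdown with a loxP reporter already in the cells, because recombination is permanent and it will stay on. Also use the lowest dose of well-purified circle that gives enough recombination, which limits Cre toxicity and leaves the cells fitter for the second transfection.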